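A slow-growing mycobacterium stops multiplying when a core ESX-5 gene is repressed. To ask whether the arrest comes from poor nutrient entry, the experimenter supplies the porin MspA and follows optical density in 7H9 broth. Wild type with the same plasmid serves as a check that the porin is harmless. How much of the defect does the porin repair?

Observed growth reflects the porin's benefit minus its harm. The copper and zinc in 7H9 can each inhibit a porin-expressing conditional strain, even unrepressed, so removing copper alone still understates rescue. Wild type with the porin grows normally and cannot reveal this harm.

To isolate the benefit, mix the medium from ingredients, adding neither copper nor zinc. Iron is tolerated and may stay. Compare repressed porin cultures with unrepressed and empty-vector controls in that medium. The evidence covers one M. tuberculosis strain, so check yours by restoring each metal singly.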